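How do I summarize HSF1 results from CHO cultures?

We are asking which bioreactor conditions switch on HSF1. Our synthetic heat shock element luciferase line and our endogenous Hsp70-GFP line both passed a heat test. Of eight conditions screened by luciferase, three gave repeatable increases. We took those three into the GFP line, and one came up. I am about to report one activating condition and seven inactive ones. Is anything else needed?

Yes. You currently have three candidates and five conditions that are only half tested.

Two reporters can agree on heat and still have opposite blind spots. In yeast, peroxide may show up with a synthetic element driving lacZ but hardly at all with Hsp26-GFP or Btn2-GFP, and glucose starvation may go the other way. Demanding two positives would reject both. That pattern has not been seen consistently across laboratories, and you will need to test it in CHO cells.

First, restore the two conditions you dropped. Then put all eight through both lines, especially the five that the GFP line never saw. Use a range of intensities and durations, matching cell density and medium changes in the mocks. Fill in a condition-by-reporter table with normalized treated signal divided by normalized mock signal.

A reproducible rise in either column earns follow-up with that reporter. To attribute it to HSF1, show that mutating the promoter's heat shock elements removes the rise. Describe conditions that leave both lines flat as having no detectable activation in these assays.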